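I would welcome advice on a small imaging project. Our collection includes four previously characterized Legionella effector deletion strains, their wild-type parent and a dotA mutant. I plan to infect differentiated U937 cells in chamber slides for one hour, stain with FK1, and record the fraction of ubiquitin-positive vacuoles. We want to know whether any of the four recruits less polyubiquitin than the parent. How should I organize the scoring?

Run the parent and dotA by themselves first. Your result of interest is a missing ring, and a coat lost in background would look just like a recruitment defect. FK1 generally performs well in intact U937 cells, but not every lab agrees, and one has reported cytosol bright enough to hide the signal.

Stain both one-hour infections intact, reserve a well for secondary antibody alone, and hold the microscope settings constant and below saturation. You can proceed if the parent has unmistakable rings and dotA has hardly any.

Should that fail, let the images guide the repair. A bright secondary-only well means that blocking or imaging needs attention. Dark cytosol without rings suggests trouble with the antibody, permeabilization or infection. Where FK1 haze obscures the parent's vacuoles, try isolating vacuoles from postnuclear supernatants of both controls and staining those.

Make no call on any mutant until the controls separate. Then score all six strains in that preparation, intact if possible, with at least 100 vacuoles per strain in each replicate.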